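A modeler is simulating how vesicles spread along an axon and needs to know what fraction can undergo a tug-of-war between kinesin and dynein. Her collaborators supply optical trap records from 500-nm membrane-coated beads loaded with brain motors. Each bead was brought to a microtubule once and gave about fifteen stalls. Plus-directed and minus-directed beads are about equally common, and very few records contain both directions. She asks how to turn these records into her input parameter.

Her parameter requires knowing which beads carry both motors. Suppose such a bead lands with kinesin in control of its small contact patch with probability p, and dynein otherwise. While that orientation persists, stalls repeat the outcome, so fifteen stalls constitute one draw. After n independent draws, the bead still looks one-way with probability pⁿ + (1−p)ⁿ. This equals one for n = 1, so these records cannot supply the parameter.

Her collaborators must redraw by lifting each bead, letting it tumble untrapped, and replacing it. At p = 0.5, six active placements miss about 3%. She should use the fraction that stalls both ways across placements.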